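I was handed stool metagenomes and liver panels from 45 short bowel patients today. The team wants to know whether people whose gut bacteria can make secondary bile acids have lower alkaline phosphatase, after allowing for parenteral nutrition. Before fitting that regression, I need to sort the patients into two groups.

I should group them by baiE, with baiG or baiI as reassurance that some real producers won't provide. Even together, baiA, baiB, baiCD, baiF and baiH can turn up with hardly any secondary bile acids. Trusting them could fill my positive group with nonproducers and blur any liver association.

My negatives need broad references, so I'll cover Oscillospiraceae, Dorea AM58-8, Eubacterium c-25 and Clostridium scindens. Just dropping the identity cutoff could pull in baiE lookalikes outside complete operons. This marker choice is barely tested, so I'll request some fecal bile acid measurements before modeling.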